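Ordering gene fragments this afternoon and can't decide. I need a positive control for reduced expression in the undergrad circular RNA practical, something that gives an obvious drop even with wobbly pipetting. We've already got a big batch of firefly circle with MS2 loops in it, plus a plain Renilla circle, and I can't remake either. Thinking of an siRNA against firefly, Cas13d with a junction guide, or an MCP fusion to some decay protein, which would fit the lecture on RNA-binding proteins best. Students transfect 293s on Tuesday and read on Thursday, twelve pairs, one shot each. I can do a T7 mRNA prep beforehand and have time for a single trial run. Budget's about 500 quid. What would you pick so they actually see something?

I'd pick MCP-CNOT7, delivered as mRNA. It suits your circles and your lecture. Although CNOT7 is a deadenylase, tethering it can cut a circle's output by around 90%, possibly by recruiting other repressors. Decay proteins aren't interchangeable, and it isn't well tested across circles, so confirm it in your trial.

1. Order T7 templates for MCP-CNOT7 and a Flag-MCP control, and make capped, tailed mRNA. Don't use inactive CNOT7 as the control, as it still represses.
2. Seed 293s on Monday in 96-well plates at 20,000 cells per well, aiming for about 70% confluence on Tuesday.
3. Start with 75 ng mRNA, 12.5 ng of each circle and 0.3 µl MessengerMAX per well.
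4. Premix both circles for the whole class so errors cancel in the ratio. Give each pair triplicates of both mRNAs, with pipetting volumes of at least 5 µl.
5. Read firefly over Renilla on Thursday, relative to Flag-MCP.

Run your trial on the class timetable, check that raw Renilla stays steady, and freeze those lysates as a backup for anyone whose transfection fails.

A validated firefly siRNA is your fallback, since it cuts circles well and needs less tuning than Cas13d. Check its target against your sequence, as older designs may miss luc2. If affordable, trial 3, 10 and 30 nM against a non-targeting control, with 50 ng firefly circle, 10 ng Renilla circle and 0.3 µl Lipofectamine 2000. I'd expect a drop of 70% or more. If it's weak, give the siRNA on Monday.

Two fragments should fit your budget, but price the capping, tailing and dual luciferase reagents before ordering.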